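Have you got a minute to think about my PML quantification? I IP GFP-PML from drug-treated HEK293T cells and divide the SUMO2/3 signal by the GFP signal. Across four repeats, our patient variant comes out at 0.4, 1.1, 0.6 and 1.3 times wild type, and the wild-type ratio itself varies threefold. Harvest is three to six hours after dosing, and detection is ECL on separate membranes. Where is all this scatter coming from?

My best bet is the blotting. ECL saturates easily, and separate membranes add independent transfer and exposure errors to your ratio. Rerun leftover eluates from all four repeats on one membrane with two-colour fluorescence, including a twofold dilution series to check linearity. Quantify the whole ladder in both channels. If you only have ECL, use unsaturated camera exposures, probing SUMO first, then stripping for GFP.

If the scatter survives, suspect harvest time. With arsenic, for example, PML is already being degraded across that window. Run a time course, then harvest both genotypes together at one time near the peak.

Variable deSUMOylation comes next, so lyse in hot 1% SDS and dilute tenfold for the IP, with fresh 20 mM NEM in both buffers. For now, your data neither show nor exclude a difference.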